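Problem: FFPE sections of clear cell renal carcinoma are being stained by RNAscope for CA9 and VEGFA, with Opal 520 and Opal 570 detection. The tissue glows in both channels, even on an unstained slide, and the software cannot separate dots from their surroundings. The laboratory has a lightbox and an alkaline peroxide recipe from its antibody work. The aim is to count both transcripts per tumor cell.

Remedy: Photobleach after hybridization and AMP1–3, before the first HRP reagent. Bleaching during pretreatment weakens staining, probably by degrading RNA, and bleaching last endangers the dyes. Assembled amplification trees survive well enough to give countable dots.

After washing off AMP3, rinse in PBS. Immerse the slides in fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS for 30 minutes on a white lightbox. Rinse thoroughly with sterile deionized water, then wash buffer, and begin detection. Evidence for this timing is limited, so first compare PPIB counts on bleached and unbleached adjacent sections.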